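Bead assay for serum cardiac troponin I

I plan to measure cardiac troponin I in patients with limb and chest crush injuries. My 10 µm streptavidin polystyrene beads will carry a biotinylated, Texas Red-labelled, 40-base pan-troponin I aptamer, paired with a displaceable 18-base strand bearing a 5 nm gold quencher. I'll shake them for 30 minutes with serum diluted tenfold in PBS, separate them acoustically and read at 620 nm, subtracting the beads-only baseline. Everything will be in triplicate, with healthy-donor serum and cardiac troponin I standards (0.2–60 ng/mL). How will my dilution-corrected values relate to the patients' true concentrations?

Your standards contain only cardiac troponin I, but your patients' serum will also contain the fast and slow skeletal isoforms released by crushed muscle. A pan-troponin I aptamer should bind those too, releasing the quencher in the same way. After substantial crush injury, skeletal troponin I can reach roughly hundreds to thousands of ng/mL, while cardiac troponin I is often below a few ng/mL. At a hundredfold excess, even 10% cross-reactivity gives about an elevenfold overestimate.

Unrelated proteins are a smaller concern, since they are unlikely to displace an 18-base strand without specifically binding the aptamer, and healthy serum would reveal much of that background. However, healthy serum contains little skeletal troponin, so it will look reassuringly clean. Neither baseline subtraction nor acoustic separation removes signal from skeletal troponin bound to the beads.

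Your corrected values will therefore probably be much too high, by a different amount in each patient, mainly tracking skeletal muscle damage. Some may saturate the assay even with an uninjured heart. Use a cardiac-specific aptamer, challenge it with both skeletal isoforms at crush-level concentrations, and compare against a clinical cardiac assay. After dilution, your lowest standard also corresponds to 2 ng/mL in serum, above many real cardiac elevations.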